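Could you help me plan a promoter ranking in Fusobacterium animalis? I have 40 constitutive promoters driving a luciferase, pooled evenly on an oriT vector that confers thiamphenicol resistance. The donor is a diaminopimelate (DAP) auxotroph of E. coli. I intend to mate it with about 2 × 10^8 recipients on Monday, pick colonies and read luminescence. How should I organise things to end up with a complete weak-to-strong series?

Your ranking depends on recovering every promoter, and Monday's mating would give only about 2 to 20 colonies. Untreated recipients acquire plasmids at just 10^-8 to 10^-7 per cell.

First, scale up. For a 95% chance of getting all 40, you need 40 × ln(800), or about 270, independent transconjugants. That means 3 to 30 billion untreated recipients, plus a margin.

Second, hold the washed recipient in 12% (vol/vol) ethanol for 15 minutes, and wash again before it meets the donor. You may gain around fourfold, which the familiar 42°C shock cannot be counted on to deliver. Support for this is limited to one strain, so pilot ethanol, heat and no treatment on replicate split cultures. Judge by total colonies as well as frequency, and shorten the exposure if survival is poor.

Third, mate anaerobically at 37°C for 18 to 20 hours on Columbia agar with hemin, menadione and 300 µM DAP. Select without DAP on 5 µg/mL thiamphenicol.

Finally, genotype the colonies, fill any gaps, and rank promoters by luminescence normalised to cell density.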